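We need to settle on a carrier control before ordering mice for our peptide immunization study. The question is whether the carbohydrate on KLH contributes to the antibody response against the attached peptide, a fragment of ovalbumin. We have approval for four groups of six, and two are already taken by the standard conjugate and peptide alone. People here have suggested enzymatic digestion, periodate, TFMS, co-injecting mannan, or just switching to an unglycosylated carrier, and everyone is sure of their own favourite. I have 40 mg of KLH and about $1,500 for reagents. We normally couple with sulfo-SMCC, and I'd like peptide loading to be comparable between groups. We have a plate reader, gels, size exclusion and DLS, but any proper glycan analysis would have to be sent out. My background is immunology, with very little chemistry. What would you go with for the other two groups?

I'd use PNGase F-treated and mock-treated KLH, both conjugated to peptide. Comparing them tests the contribution of removable N-glycans, while mock versus standard reveals handling damage.

Periodate spares some sugars and can reduce KLH's mannose receptor binding while increasing macrophage galactose lectin (MGL) binding, possibly by exposing inner residues. That makes titres hard to interpret. Its aldehydes also crosslink protein and consume amines that sulfo-SMCC needs.

Dissociate 10 mg in 130 mM glycine, 2.5 mM EDTA, pH 8.6, heat at 60 °C for 15 minutes, cool, and digest for 24 hours at 37 °C. The mock gets everything except enzyme.

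Dialyse thoroughly to remove glycine, then couple all three carriers with sulfo-SMCC in parallel. Estimate loading from peptide thiol consumption with Ellman's reagent, aiming for agreement within 20%. Pilot with 2 mg before ordering mice, checking enzyme cost, reduced ConA binding, assembly by size exclusion and aggregation by DLS. Test the final conjugates for endotoxin, and read titres against peptide attached through a different carrier and linker.

O-glycans and some N-glycans survive digestion, so an unchanged response doesn't exclude a glycan role. Digestion also disassembles KLH, so a lower response supports one without proving it. TFMS denatures it, and mannan has its own immune effects.

If digestion fails, treat KLH at 2 mg/mL with fresh 10 mM sodium periodate in pH 5.5 acetate for two hours at room temperature in the dark (5 mM on ice if it precipitates). Quench with excess ethylene glycol, exchange into pH 8 phosphate, and promptly add fresh 20 mM sodium borohydride for an hour on ice, loosely capped. Check MGL-Fc binding and loading against a matching mock. An unglycosylated carrier such as CRM197 is the last resort, because it also changes T cell help.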